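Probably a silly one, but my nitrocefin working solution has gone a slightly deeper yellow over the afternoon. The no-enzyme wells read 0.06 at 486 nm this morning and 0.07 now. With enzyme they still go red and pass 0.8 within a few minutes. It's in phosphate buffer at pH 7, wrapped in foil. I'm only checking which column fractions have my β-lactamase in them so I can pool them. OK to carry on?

Yes, carry on. Nitrocefin hydrolyses slowly in buffer, so a slightly deeper yellow by the afternoon is normal. A drift of 0.01 is negligible against a signal above 0.8, and it won't change which fractions you pool.

Keep a no-enzyme well in each run and read the fractions after the same interval. If several go red almost at once and you want to find the true peak, dilute them tenfold or more and compare the first minute. Make fresh working solution tomorrow from your frozen stock.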